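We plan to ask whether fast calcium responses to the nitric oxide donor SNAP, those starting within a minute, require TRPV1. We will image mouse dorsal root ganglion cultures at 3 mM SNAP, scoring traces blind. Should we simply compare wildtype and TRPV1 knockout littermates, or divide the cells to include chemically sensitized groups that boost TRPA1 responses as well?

**Best answer:** Any argument from a deletion invites the question of what else was lost, because extra damage inflates the target's importance. Starved Zymomonas bacteria missing part of ATP synthase, for example, are inexplicably poor at making ATP by other routes too.

Your equivalent is TRPA1, whose SNAP responses can collapse in TRPV1 knockouts. That isn't seen with every lab's agonist, so anyone counting total responses should test for it. To mislead, however, the extra loss must fall within the measurement. TRPA1 supplies the slow responses, and you are scoring the fast ones, which largely persist even with TRPA1 deleted. Its impairment couldn't explain their disappearance.

Take the simple comparison. Keep your cells for replicate cultures, and report the amplitude and percentage of fast responses in each genotype.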